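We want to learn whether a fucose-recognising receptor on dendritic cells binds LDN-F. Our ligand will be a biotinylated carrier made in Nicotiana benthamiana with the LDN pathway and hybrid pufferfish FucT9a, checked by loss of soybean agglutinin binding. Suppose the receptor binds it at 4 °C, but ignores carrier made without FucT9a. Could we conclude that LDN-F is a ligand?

The identity of your material rests on a subtraction: whatever stopped being precursor is taken to be product. Such bookkeeping overcounts whenever there is a second destination. In rehydration research, drink that doesn't reappear as urine is scored as retained, even though some leaves in stool.

Your second destination is an antenna without GalNAc, which escapes the agglutinin just as LDN-F does. FucT9a produces a substantial amount of fucosylated terminal GlcNAc beside limited LDN-F. Since that side product also carries fucose, you might credit LDN-F with another structure's binding. You could conclude only that binding depends on FucT9a.

Make the ligand with Schistosoma mansoni FucTD or FucTE, which yield mostly LDN-F without detectable fucosylated terminal GlcNAc. The agglutinin won't show this difference, so take mass spectra of PNGase A-released glycans before and after treatment with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase together. Confirm that LDN-F dominates, look for a resistant species 203 Da lighter, and report any separately alongside your binding data.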